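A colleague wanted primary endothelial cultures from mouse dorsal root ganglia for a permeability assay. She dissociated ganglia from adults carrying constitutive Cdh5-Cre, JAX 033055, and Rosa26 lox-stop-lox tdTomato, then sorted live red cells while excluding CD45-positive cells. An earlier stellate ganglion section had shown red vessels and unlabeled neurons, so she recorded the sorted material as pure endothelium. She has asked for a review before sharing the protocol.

The gate does not establish purity, because sensory neurons are likely to be red too. This Cdh5-Cre strain recombines in almost the entire neuronal population of lumbar dorsal root and nodose ganglia. A short period of embryonic promoter activity is the probable cause, and the excision lasts whether or not the adult cell expresses Cdh5. Excluding CD45 removes labeled leukocytes, but surviving neurons can still pass, and neuronal fragments may travel with other cells.

The stellate section gave false reassurance. Its neurons are sympathetic, and this driver spares them.

She should first examine intact tissue, since dissociation loses many neurons and would understate their labeling. She should section dorsal root ganglia from several untreated adults, along with any other ganglia she plans to harvest, and assess sensory and sympathetic samples separately. After NeuN and CD31 staining, she should record the percentage of neurons that contain tdTomato. Red vessels provide the internal positive control, while littermates without the reporter reveal autofluorescence. Only marker-positive tubes should count as vessels, because thin red processes may be axons.

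Next, she should require surface CD31 in the sort, retain the CD45 exclusion, gate on single cells and stain the recovered population for neuronal contamination. For a reporter that spares these neurons, she could use Tie2-Cre, JAX 008863, still excluding blood cells. Adult induction of Cdh5-CreERT2 is another reasonable option once checked.

If she later uses her present driver to alter a gene and measures leakage in living mice, she should repeat that experiment with the same allele under a second driver, verifying endothelial activity with each. Leakage confined to the cross with recombined neurons would point to their involvement, possibly alongside endothelium.

Support for this pattern comes from a single strain and Rosa26 allele. It probably applies to tdTomato, and her sections will settle that for her colony. She should not assume anything about glial labeling, which remains unestablished.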